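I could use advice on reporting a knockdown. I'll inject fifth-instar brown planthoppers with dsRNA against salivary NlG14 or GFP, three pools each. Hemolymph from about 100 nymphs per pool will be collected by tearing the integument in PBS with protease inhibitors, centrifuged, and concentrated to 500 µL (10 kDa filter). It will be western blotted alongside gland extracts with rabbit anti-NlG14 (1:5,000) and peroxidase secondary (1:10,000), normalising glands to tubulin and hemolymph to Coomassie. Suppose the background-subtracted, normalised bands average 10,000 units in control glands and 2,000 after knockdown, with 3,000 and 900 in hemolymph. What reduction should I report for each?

Quantitative western blotting is best established for tissue lysates, where the target is plentiful enough to detect, recovery is similar between samples, and a stable loading reference exists. Gland extracts normalised to tubulin meet those conditions. Cleared hemolymph is dilute and lacks a dependable cellular housekeeping protein, but its abundant plasma proteins make Coomassie a suitable reference.

Sensitivity is the first concern, since a salivary protein diluted in hemolymph and PBS could fall below detection and appear absent. Here, however, pooling and concentration yield 3,000 units above background in controls and 900 after knockdown. Both bands are measurable, so within the linear range their ratio is usable.

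Recovery is the second. Some of a small protein may pass through or stick to a 10 kDa filter, but the same fractional loss in both groups cancels. Shifting the hemolymph reduction by ten percentage points would require recovery to differ between treatments by about a third, which is unlikely with identical handling.

Tearing could also release some protein from damaged glands. Opening the integument away from the head and prothorax should leave them intact, and centrifugation removes tissue fragments. This matters chiefly for a separate claim that NlG14 naturally circulates.

The reductions to report are therefore 80% in salivary glands (1 − 2,000/10,000) and 70% in hemolymph (1 − 900/3,000), each relative to its own dsGFP control, with the spread across the three pools. Because the normalisers differ, absolute units should not be compared between glands and hemolymph.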